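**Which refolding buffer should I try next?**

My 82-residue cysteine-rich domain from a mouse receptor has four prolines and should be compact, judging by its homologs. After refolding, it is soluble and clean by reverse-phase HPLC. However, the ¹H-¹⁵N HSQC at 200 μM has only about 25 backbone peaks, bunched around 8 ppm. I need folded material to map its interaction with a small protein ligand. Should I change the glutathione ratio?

**Best answer:** Keep this batch for now, because it may already be folded. You should have 77 peaks, and the absent ones could belong to a core made invisible by aggregation. Bigger particles give broader lines, while floppy ends stay sharp. Reverse-phase conditions generally break such assemblies apart.

Take some down to 20 μM and titrate in CHAPS to around 10 mM without changing pH or temperature. Do try both measures together. Matching your original signal-to-noise at unchanged linewidth would take 100 times the scans, so book a long run and lower the contours. Tally total and outlying peaks each time, and settle on the gentlest condition that gets near 77.

Recovered dispersion suggests a fold, though it cannot prove correct disulfides. Revisit the glutathione if you get almost all the peaks and they remain sharp and bunched. Support for this trick is slim, so check size by gel filtration too.

For mapping, distrust a negative result in CHAPS. Label the ligand, add slightly more than one equivalent of unlabeled domain without detergent, and look for weakened or shifted peaks. Aggregates can be sticky, so include a nonbinding domain and compare affinities of receptor constructs containing and lacking yours.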